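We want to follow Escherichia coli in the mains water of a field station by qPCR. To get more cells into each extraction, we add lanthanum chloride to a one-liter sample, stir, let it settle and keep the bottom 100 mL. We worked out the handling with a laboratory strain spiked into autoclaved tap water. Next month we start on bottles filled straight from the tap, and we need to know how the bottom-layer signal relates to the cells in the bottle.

Start with where the cells go. A fraction p is carried down by flocs, while the rest stay evenly suspended. Keeping a tenth of the volume therefore collects p + 0.1(1 − p) of them. Even with no capture, the bottom layer holds 10% and can give a convincing signal.

Your autoclaved water cannot tell you p, because lanthanum alone can work there yet give no enrichment in fresh tap water. Low alkalinity is the likely but unproven cause. Adding bicarbonate greatly improves capture, whereas adjusting pH between 7 and 9 does not. Treat each liter as follows.

1. Dissolve 1.68 g of sodium bicarbonate, giving 20 mM.
2. Then add 2 mL of 100 mM LaCl₃, giving 0.2 mM.
3. Mix for 20 minutes and allow 60 minutes for settling.
4. Gently remove the upper 900 mL, saving an aliquot.
5. Homogenize the remainder, then extract and assay both phases.

The target in each phase equals its DNA concentration C times its volume V, so the share collected is:

Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

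Measure this beforehand in spiked, non-autoclaved station water, with replicates at 0, 10 and 20 mM added bicarbonate. A value near 10% corresponds to p near zero, and above 60% is a reasonable goal. A negative phase leaves the ratio undetermined, so repeat with 10⁶-10⁷ CFU per liter. Capture may be poorer in sparse samples, although the evidence is thin.

Losses common to both phases cancel in this ratio. To estimate original cell numbers, also measure overall recovery against a directly extracted spike, and divide the amount found by that recovered fraction. Each species needs its own value. If capture stays poor, use membrane filtration.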